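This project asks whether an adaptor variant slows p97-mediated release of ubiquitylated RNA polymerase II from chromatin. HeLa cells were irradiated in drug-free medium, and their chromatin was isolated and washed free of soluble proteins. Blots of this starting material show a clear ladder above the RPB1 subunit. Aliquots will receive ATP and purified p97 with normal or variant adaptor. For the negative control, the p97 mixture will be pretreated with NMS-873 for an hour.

**Rationale.** The pretreated control is appropriate. Concern arises when intact cells receive a p97 or proteasome inhibitor ahead of a stimulus. Free ubiquitin probably runs low, and the induced modification can fall even as its target collects on chromatin. Here, irradiation took place in drug-free medium. The conjugates were made before any inhibitor was present, and the assay only follows their removal.

**Analysis.** We will divide one chromatin preparation among all conditions, match the solvent, and separate pellet from supernatant at fixed intervals. Equivalent portions will be blotted for RPB1. Percentage release will equal 100 times the soluble modified RPB1 divided by the total modified RPB1 in both fractions. We will subtract release in the matching NMS-873 control and compare adaptors across independent preparations. Consistently slower release with the variant will indicate impaired extraction.

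**Scope.** Suppression in cells is not seen by every laboratory. Any follow-up that doses cultures before irradiation will therefore check the RPB1 ladder against vehicle. The present experiment will proceed unchanged.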